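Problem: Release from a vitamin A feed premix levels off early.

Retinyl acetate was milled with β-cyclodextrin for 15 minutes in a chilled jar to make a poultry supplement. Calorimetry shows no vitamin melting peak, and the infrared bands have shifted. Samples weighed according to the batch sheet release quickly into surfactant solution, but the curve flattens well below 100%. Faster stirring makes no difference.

A low-melting, fragile vitamin went through a mill, and nobody measured what remained. Impact heating can degrade it despite chilling, and the damaged powder can still resemble a complex by calorimetry and infrared. The plateau may represent everything that is left.

Quantify intact retinyl acetate by HPLC in several portions, alongside unmilled premix. If it is low, exclude incomplete extraction and deposits on the jar. Recalculate release against the content found, and weigh future samples as dose divided by measured vitamin fraction. For substantial losses, try freeze-drying or spray-drying and recheck content.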